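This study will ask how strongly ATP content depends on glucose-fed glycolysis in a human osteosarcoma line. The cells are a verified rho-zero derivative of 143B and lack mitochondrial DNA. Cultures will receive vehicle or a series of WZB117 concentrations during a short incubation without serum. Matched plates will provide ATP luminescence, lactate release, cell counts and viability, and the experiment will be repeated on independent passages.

The analysis will use the ordinary comparison of inhibitor with vehicle. That comparison can mislead when cells respire. In brief, serum-free assays of activated human CD4+ T cells, WZB117 diminishes oxygen consumption even at 1 µM, while fully inhibiting glycolysis only at 100 µM. Results differ between laboratories, so anyone using respiring cells should titrate against both pathways in their own system before assigning an effect to glucose.

These cells, however, have no mitochondrial DNA and thus no working respiratory chain. Whatever causes the drug to lower respiration elsewhere, there is no respiratory ATP production here to lose. No oxygen consumption titration is needed.

The analysis will proceed as follows.

1. Readings from cell-free wells will be subtracted, and ATP and lactate signals will be converted to amounts using their standard curves.
2. Viability will be examined at each concentration. Concentrations that kill cells will be reported separately, since dead cells lose ATP whatever the cause of death.
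3. ATP and lactate will be divided by the viable cell count and expressed as fractions of the vehicle value from the same passage and time point.
4. Replicate wells will be averaged within each passage. Passages will serve as the independent units for estimating mean effects and confidence intervals.
5. Lactate release will show how far each concentration inhibits glycolysis in this line. A concentration that leaves lactate unchanged will not count as a test of dependence on glycolysis.
6. Relative ATP will be plotted against both concentration and relative lactate release, with every passage shown.

As with any inhibitor experiment, the report will note that unrelated off-target effects are not excluded. If ATP falls together with lactate in viable cells, we will read that as support for dependence on glycolysis, with no additional control for lost respiration.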